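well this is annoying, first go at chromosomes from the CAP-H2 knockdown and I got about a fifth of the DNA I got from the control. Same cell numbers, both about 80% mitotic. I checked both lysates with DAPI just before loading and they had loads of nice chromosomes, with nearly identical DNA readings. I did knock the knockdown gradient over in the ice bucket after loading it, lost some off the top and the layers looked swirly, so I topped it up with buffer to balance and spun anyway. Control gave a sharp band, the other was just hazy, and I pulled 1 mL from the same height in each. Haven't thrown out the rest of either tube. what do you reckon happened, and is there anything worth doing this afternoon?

It was almost certainly the spill. Both lysates were fine going in, then you lost sample off the top and mixed the layers, so the remaining chromosomes probably spread well beyond your 1 mL. Many should be recoverable today.

1. Keep everything on ice. Take the rest of the knockdown tube off in 1 mL fractions and resuspend any pellet separately. Do the same with the control for comparison.
2. Check each fraction with DAPI and your DNA assay. The total tells you how much survived the spill.
3. Pool fractions with good chromosomes, dilute at least threefold in cold isolation buffer, and pellet at your usual recovery setting, or about 3,000 g for 15 to 20 minutes. Check the supernatant before discarding it.
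4. Resuspend gently with a wide-bore tip, since condensin-depleted chromosomes can be fragile, and run a fresh gradient if you need them clean.

The rescued material should do for microscopy or a knockdown blot, but I'd repeat both preps for anything quantitative, as they have now been handled differently. If that includes SILAC, keep isolating them separately and mix equal amounts of chromosomal DNA before normalizing to histone H4, so that any difference in recovery doesn't look like protein loss.

Keep the protocol as it is, and stand the tubes in a rack in the ice. Only if an undisturbed knockdown gradient also comes out hazy would I suspect that CAP-H2 loss changes sedimentation, and collect a wider window from both.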